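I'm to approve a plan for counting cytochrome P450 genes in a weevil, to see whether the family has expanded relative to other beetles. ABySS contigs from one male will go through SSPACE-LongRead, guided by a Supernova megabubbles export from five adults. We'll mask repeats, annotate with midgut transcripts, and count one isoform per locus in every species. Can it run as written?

Splice variants are the obvious way to overcount, but keeping one isoform per locus deals with them.

What bothers me is that an input meant only to supply order describes parts of the genome more than once. Joining software can copy from such an input, and it needn't recognise that two similar stretches are alternatives for one position. I should therefore predict the product from its most repetitious ingredient.

Here that is the megabubbles file, which lists both haplotypes wherever they were phased. Using five adults probably adds to the trouble. Alleles of one P450 would be annotated at separate loci, where the isoform filter can't merge them, and we would announce an expansion that the beetle doesn't have. I can't predict the exact excess, but I'd expect many or most complete BUSCOs to be duplicated too.

So it isn't ready, because clean contigs won't protect us from a guide carrying both haplotypes. I'll ask for linked reads from one individual, a pseudohap2 export, and only one of its two files as the guide. Even that may retain allelic copies, so I'll check its BUSCO duplication, look for half-depth regions, and compare its length, without scaffolds under 250 bp, against that individual's k-mer estimate. If those indicate leftovers, we run Purge Haplotigs and repeat the checks before scaffolding, keeping any duplicates that read depth supports.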